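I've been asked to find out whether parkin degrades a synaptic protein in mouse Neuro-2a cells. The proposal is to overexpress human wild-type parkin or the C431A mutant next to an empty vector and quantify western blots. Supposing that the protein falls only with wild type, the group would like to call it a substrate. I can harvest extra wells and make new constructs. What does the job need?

A band's intensity comes from the balance between making a protein and removing it. Parkin can affect both, as a transcriptional repressor and as a ubiquitin ligase. Changing its catalytic cysteine can impair repression too, so a recovered band might reflect recovered transcription. That hasn't been established for C431A in these cells, and I need to check it here.

I'll start by measuring mRNA and protein from all three conditions. If wild type doesn't change the message, or the mutant lowers it just as far, I'll keep C431A. Without usable RNA data, I'll leave the mechanism open.

If C431A represses less, my first thing to try is moving active parkin toward the cytosol. I'll put a nuclear export signal on the N terminus of wild type, leave the cysteine alone, and use lentivirus for stable expression.

Next I'll image the cells and fractionate them. Working at 4 °C, I'll collect nuclei at 850 × g for 5 minutes, then spin the supernatant at 20,000 × g for 90 minutes to clear the cytosol. Lamin B1 will be my nuclear marker and tubulin my cytoplasmic one. Nuclear parkin divided by nuclear plus cytoplasmic parkin should drop, though it needn't reach zero.

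The step I most need to allow time for is matching expression. The fusion can be much scarcer than wild type, and too little parkin could look just like successful relocation. I'll titrate wild type until the parkin bands agree, then repeat the target measurements.

If matched wild type lowers message and protein and the fusion lowers neither, transcription is my lead, though loss of nuclear degradation could contribute. I'll follow it with promoter occupancy and a reporter missing the binding site. If the fusion lowers protein with the message unchanged, I'll move on to ubiquitination and half-life measurements.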